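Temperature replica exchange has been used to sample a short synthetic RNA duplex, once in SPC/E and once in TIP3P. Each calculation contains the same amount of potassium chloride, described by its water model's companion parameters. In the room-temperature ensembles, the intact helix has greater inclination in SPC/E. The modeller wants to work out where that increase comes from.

Swap the ion parameters between waters, keeping boxes and ion numbers fixed. Each ensemble's inclination depends on both inputs, I(water, ions). With A for SPC/E and B for TIP3P, the observed gap is

I(A,A) − I(B,B) = [I(A,A) − I(A,B)] + [I(A,B) − I(B,B)].

The first bracket changes only ions, and the second only water. Better sampling cannot separate them without I(A,B). Average the first with I(B,A) − I(B,B) to estimate the ion effect. This probably dominates, since SPC/E's K⁺ binds the major groove and phosphates more at equal concentration. Check that contact-ion counts, within about 3.5 Å, also follow the ion set.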